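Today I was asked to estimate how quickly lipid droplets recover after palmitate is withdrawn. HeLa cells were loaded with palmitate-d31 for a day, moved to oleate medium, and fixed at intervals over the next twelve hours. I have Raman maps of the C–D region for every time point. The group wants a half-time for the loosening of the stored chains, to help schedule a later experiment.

My half-time depends on getting the starting state right. Those droplets may be ordered in a way that palmitic acid-d31/oleic acid standards fail to reproduce across ratios, which could obscure early recovery. I will instead fit the spectra, allowing for background, to interpolated phospholipid standards at DOPC/DPPC-d62 ratios of 0–8. These should span nearly the entire time course, starting near pure DPPC-d62. Droplets peaking below that standard count as out of range. I will plot the fitted ratio against time and report the half-time as that of a nonlinear order index.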